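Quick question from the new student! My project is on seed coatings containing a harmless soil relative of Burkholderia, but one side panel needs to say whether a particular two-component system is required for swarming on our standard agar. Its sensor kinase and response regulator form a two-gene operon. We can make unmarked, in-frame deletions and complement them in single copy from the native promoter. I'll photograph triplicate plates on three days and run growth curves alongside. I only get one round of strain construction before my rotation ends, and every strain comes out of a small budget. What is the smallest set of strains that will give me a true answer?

The claim to be tested concerns the system as a whole, so the mutant must remove its output without needing to assign a role to each protein. Deleting only the sensor kinase does not guarantee this. The remaining regulator could be phosphorylated by acetyl phosphate or another kinase, particularly once the sensor's phosphatase activity is gone, and continued swarming could then be misread as independence from the system.

Deleting only the regulator removes the usual output, but leaves a partnerless kinase that might act on other regulators. That is a smaller risk, and it costs nothing to avoid. Because the genes are adjacent and make up the entire operon, one deletion removes both for the same effort. Separate single mutants would address how the system works, which the panel does not ask.

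A swarming defect could also come from a secondary mutation acquired during construction. Restoring the operon in single copy from its native promoter tests this with little danger of overexpression, and with only one round available, that strain must be included from the outset. Polarity is of little concern with an unmarked, in-frame deletion and no further genes in the operon. An empty-vector strain adds little, since a backbone inserted at a neutral site is unlikely to restore swarming by itself.

The remaining alternatives are slow growth and variable plates. The planned growth curves address the first, and triplicates on three days address the second, so neither calls for another strain.

Use three strains: the wild-type parent, one unmarked deletion of both genes, and that deletion complemented with the whole operon in single copy from its native promoter. Only two need building. Lost swarming with normal growth and rescue shows that the system is required on this agar, while retained swarming shows that it is not. This set is very likely to settle the question.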